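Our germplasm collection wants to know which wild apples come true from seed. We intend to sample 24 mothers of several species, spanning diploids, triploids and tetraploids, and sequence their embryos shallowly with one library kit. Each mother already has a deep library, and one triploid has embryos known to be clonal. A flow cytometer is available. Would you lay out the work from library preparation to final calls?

Build the screen around low-coverage replicates of the mothers. Some tetraploid apples mismatch their own deep libraries enough to make clones look outcrossed, even while other tetraploids prepared with the same kit behave normally. This is genotyping error of unknown cause. If a mother's own DNA fails a cutoff, her embryos' failure cannot establish outcrossing.

1. Prepare two replicates per mother alongside her embryos, preferably from independent extractions, and aim for 3X.

2. In shallow samples, require 10, 11 or 12 reads per call for diploid, triploid or tetraploid mothers, respectively. Require 15 in deep libraries, and retain one SNP per 1,000 bp.

3. Calculate each sample's match to the mother's deep library at her homozygous sites and, separately, her heterozygous sites. Require 50 of each.

4. Before pooling anything, compare her replicates with the others, including a well-behaved mother of equal ploidy. This step matters most. If one falls far short, redo it. If both do, confirm the deep library's identity and inspect mapping and calling. Put mothers with a persistent gap in a separate group, and let the rest share cutoffs.

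5. Fit each group's two cutoffs by fifth-percentile quantile regression on replicates and any known clones. Allow the heterozygous cutoff to change with coverage, and take its baseline from those clones.

6. Where a group lacks known clones, reduce its heterozygous cutoff by the difference between ordinary replicates and known clonal embryos. That can be about one percentage point, which may be too little for affected mothers.

7. Treat embryos clearing both cutoffs as putative clones. By design, about 5% of clones miss each.

8. Check unusual families by flow cytometric seed screening. It generally agrees with sequencing, though it may give false positives, and recalibrated sequencing may find no clones where cytometry indicates some.

Report the ordinary families using the shared cutoffs. Accuracy in affected families isn't established, so leave them unresolved until cytometry or deeper genotyping backs the calls.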